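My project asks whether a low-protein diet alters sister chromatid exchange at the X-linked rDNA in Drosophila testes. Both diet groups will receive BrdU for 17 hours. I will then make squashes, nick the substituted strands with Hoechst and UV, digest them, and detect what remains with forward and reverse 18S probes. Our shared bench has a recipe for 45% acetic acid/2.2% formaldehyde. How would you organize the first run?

Fix both diet groups in 13% acetic acid/4% formaldehyde for 4–5 minutes, and set the shared recipe aside. To make 1 mL, add 250 µL of 16% formaldehyde and 130 µL of glacial acetic acid to 620 µL of water.

At 45%, acetic acid can make chromosomes accept probe in this assay even when they have incorporated no BrdU, and keeping the fixation brief does not reliably prevent it. Presumably the acid leaves breaks from which the exonuclease removes parental DNA too. Stray 18S signal could then pass for an exchange or cover one up.

Devote the first run to validation. For each diet, prepare flies with and without BrdU, and give every slide identical staining, irradiation, digestion and hybridization. Look for essentially no signal in unlabeled flies, and for forward and reverse probes on separate sisters in labeled chromosomes that have not exchanged. Support for 13% is practical, with no established optimum. Should unlabeled slides fluoresce, step the acid down until they clear and the spreads are still interpretable. Then begin the diet comparison.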